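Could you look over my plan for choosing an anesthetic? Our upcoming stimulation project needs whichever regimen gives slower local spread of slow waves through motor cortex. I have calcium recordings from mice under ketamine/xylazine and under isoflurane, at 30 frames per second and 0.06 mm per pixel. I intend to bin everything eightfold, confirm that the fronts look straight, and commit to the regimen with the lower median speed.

Hold off on committing. Pixel spacing alone can swap which regimen looks slower, even with identical processing. Binning can also make waves more planar, so straight fronts won't vouch for your choice. The swap is known from limited 25 Hz data in one mouse line, so check whether it affects your setup.

Make copies binned by every factor from one to eight, covering 0.06 to 0.48 mm. Find the waves afresh in each, rescaling the clustering settings, and take local speed as the reciprocal of the arrival-time gradient's magnitude. Graph speed, planarity, wave count and interwave interval against spacing for both regimens. Repeat with local minima as triggers, because the detector can shift the groups unequally.

If the gap drifts, process simulated plane waves of known speed at 30 Hz with each regimen's noise. Matching drift suggests timing noise, so first try a spacing that recovers the input speed. Your unbinned movies aren't automatically the most accurate.

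Choose a regimen on speed if it stays slower throughout, and record that range. Otherwise, call the ranking scale-dependent and choose on other grounds.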